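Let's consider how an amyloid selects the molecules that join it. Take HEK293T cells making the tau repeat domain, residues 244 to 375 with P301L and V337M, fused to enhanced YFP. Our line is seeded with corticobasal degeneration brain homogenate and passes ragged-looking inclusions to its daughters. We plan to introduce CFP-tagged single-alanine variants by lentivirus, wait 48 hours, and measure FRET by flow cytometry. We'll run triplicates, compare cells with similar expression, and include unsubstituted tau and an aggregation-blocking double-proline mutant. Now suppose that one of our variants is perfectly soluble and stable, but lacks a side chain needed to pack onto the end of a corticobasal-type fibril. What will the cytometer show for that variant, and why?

We expect little FRET. Energy transfer requires CFP and YFP to lie within roughly 10 nm of each other, as they do when tau molecules stack in a fibril. A variant that cannot pack onto the growing end stays dispersed, too far from YFP to transfer much energy.

We might wonder whether tau carrying a fluorescent protein about twice its mass simply forms amorphous clumps, which could trap the variant regardless of its side chains. But our inclusions were seeded by brain material and are maintained through cell division, which is the behaviour of a self-templating assembly. The tag can sit outside the packed core on a flexible stretch of chain, and a ragged outline under the microscope describes how fibrils are bundled, at a scale far above their molecular order.

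So our expectation holds. The cytometer will show normal CFP fluorescence, but FRET well below that of unsubstituted tau, approaching the double-proline baseline if the contact is essential. Although the variant is available, the template fails to recruit it.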